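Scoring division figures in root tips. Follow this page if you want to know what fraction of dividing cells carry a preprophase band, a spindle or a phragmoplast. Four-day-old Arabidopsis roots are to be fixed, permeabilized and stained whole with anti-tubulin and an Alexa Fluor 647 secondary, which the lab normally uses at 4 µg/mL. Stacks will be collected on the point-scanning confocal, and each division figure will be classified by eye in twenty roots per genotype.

The usual approach is to stain with a few µg/mL of secondary, and its flaw appears when whole roots are imaged by dSTORM. There, excess secondary raises background and worsens localization, and bench experience is that 1-10 µg/mL can leave no clear microtubules. Since labs' results vary, dSTORM users start at 1.0 µg/mL primary and 0.04 µg/mL secondary and compare with their usual dose.

These stacks are confocal. Overlapping blinks and trapped antibody, the two suggested causes, would both act by spoiling the fitting of single molecules, and nothing is fitted here.

1. Block the roots and apply the usual primary overnight at 4°C, giving it time to penetrate.
2. Wash and add the secondary at 4 µg/mL, because confocal contrast benefits from brightly labeled structures.
3. Wash as normal to remove unbound antibody, and mount in antifade to limit bleaching.
4. Set the pinhole to one Airy unit, which rejects out-of-focus light.
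5. Collect stacks through the meristem so that whole figures are captured, and score all twenty roots per genotype.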